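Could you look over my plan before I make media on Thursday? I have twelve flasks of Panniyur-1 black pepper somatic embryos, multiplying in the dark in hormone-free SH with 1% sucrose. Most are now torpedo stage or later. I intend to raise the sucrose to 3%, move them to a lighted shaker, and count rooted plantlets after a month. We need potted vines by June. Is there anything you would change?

Yes, replace all the sucrose with 30 g/L glucose in your hormone-free liquid SH for conversion. Sucrose would give you reassuring counts but weak taproots, and roughly half the plantlets would probably die during hardening, even with a charcoal rooting passage. Glucose gives thick, branched taproots, so you can pot directly at about 30 days and expect nearly all to survive in a controlled room. The evidence is from one laboratory, so first take three flasks of each sugar through hardening and compare established plants per starting embryo.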